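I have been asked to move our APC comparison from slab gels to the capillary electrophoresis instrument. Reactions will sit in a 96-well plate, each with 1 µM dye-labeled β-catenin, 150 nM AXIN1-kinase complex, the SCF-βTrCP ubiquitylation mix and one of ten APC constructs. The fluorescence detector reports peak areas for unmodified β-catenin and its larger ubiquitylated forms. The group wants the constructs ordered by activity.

A better detector will not remove the ceiling in the wells. That much AXIN1-kinase complex modifies a lot of β-catenin unaided, and if it converts half, no construct can exceed twofold stimulation. Partly active ones could pass for dead. I need to slow GSK3 in every comparison well, since that suppresses the reaction more without APC than with it.

My first plate will cross wild-type APC and no APC with 0 to 20 µM CHIR-99021, keeping DMSO equal. I will add 5 mM ATP last and quench at 15, 30 and 60 minutes. For each trace, f is the area beyond the di-ubiquitylated peak divided by all β-catenin area. I want the largest ratio of wild-type f to no-APC f that leaves a measurable baseline and unused substrate. Around 5 µM and 30 minutes should give roughly sixfold, though that dose is thinly supported and my pilot decides.

Then all ten constructs get that condition in three independent runs, scored as [f(construct) − f(no APC)]/[f(wild type) − f(no APC)]. Inhibited wells still react, so my negative control will be kinase-dead GSK3β.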